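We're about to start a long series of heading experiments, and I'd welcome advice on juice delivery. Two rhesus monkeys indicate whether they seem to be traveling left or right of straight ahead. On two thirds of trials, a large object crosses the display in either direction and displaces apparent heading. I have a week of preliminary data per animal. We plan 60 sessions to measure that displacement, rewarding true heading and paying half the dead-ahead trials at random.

Make each context's reward boundary track its perceptual displacement. Your random payouts leave compensation profitable at neighboring headings, which can erode the measured effect within weeks.

First, model the interleaved trials together: Pr(right) = λ + (1 − 2λ)Φ((heading − P_c − D)/S_c). Φ is the cumulative normal, λ covers lapses, S_c is noise, and D is decision bias common to all contexts. Fix displacement P_c at zero without the object.

Next, build priors from your preliminary week and update after each choice.

Finally, reward "right" when heading exceeds P_c's posterior mean, otherwise "left." Never add D, or you'll subsidize response habits.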